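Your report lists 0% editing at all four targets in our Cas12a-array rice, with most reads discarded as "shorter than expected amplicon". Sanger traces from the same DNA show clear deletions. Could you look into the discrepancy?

The likeliest explanation is that our length filter discarded your edited reads, so please disregard the 0% figures for now. Cas12a commonly makes deletions of about 5 to 20 bp, sometimes much larger, and removing those reads leaves only wild type to be counted. Your Sanger traces fit that explanation.

The fix is to reanalyse the raw FASTQ files, which shouldn't need new sequencing. We would trim adapters, lower the minimum length to about 50 bp, and run CRISPResso2 with Cas12a settings, using a cleavage offset of +1 and a window of about 10 bp on each side. The default Cas9 window can also miss these edits.

Aligning the discarded reads will settle it quickly. Real deletions match both flanks with a gap at the target, whereas primer dimers contain little beyond the primers. If dimers dominate, the libraries need a bead cleanup or fresh PCR and resequencing. If wild-type reads are also rejected, the reference length or trimming is probably wrong.

Please send the guide and primer sequences, your cultivar's expected amplicons and a few Sanger files, and identify any wild-type control. Flag any neighbouring targets too, since deletions between them need a PCR with the outer primers. Meanwhile, keep all the plants, and use DECODR on your traces for provisional genotypes.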